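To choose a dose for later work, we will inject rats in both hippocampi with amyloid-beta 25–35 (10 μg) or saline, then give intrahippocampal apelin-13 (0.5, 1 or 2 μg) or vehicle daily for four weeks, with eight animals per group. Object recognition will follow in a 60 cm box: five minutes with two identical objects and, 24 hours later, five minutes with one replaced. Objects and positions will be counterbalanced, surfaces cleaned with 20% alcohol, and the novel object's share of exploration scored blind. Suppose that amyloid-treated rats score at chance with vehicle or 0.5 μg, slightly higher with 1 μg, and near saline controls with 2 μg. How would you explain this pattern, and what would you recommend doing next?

What I am measuring is how a rat divides its exploration, so I first ask whether apelin could raise that share without improving memory. A general change in activity should affect both objects and largely cancel in the ratio. Counterbalancing removes a preference for one object or side, and cleaning limits scent cues. If no memory remained, even a more curious rat could not tell which object was new, and I would expect about 50%.

Could amyloid instead make rats too inactive or anxious to learn, with apelin relieving that? It would take a substantial loss of sampling, or avoidance of novelty, to erase the preference entirely. I have no sign of either here, and exploration times from both sessions would readily expose poor sampling. Repeated hippocampal injections could also cause damage, but vehicle animals share that burden, so it would not explain the dose ordering.

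I read this as dose-dependent protection or restoration of 24-hour recognition memory: 0.5 μg is ineffective, 1 μg is marginal, and 2 μg brings performance close to control. I would take 2 μg forward, after confirming comparable exploration, cannula placement and a direct advantage over amyloid plus vehicle. It is the best dose tested, though not necessarily the optimum. Next I would include an apelin-only group, add a spatial memory task and examine hippocampal neuronal survival. Testing after a washout would help distinguish lasting protection from an acute boost to memory, and blocking the APJ receptor would test the mechanism.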